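# Look beyond your qPCR panel before calling a Cre driver tissue-specific

Mice carrying the brown fat driver Ucp1-CreERT2 and the Rosa26-tdTomato (Ai9) reporter can show recombination in a small fraction of choroid plexus cells. Yet a floxed target's mRNA shows no detectable drop in heart, muscle, liver, striatum or hypothalamus. That qPCR panel omits the choroid plexus, so you could claim deletion only in brown fat while overlooking a candidate site in the brain.

The likely explanation is Cre activity in those cells, but whether it deletes a floxed target there isn't established. The signal could instead reflect reporter background, or trace activity that recombines only the sensitive reporter.

A reporter survey is a workable way to find candidate sites. It costs an extra cross and hasn't been shown to outperform qPCR.

1. Cross your exact driver to Ai9. As standard precautions, include Cre-negative and uninduced controls.
2. Match your experiment's age, housing and induction. A workable schedule for this driver is intraperitoneal tamoxifen at 50 mg/kg daily for 5 days.
3. Survey organs broadly under a fluorescence stereomicroscope, including the choroid plexus, and section positive sites.
4. Name every extra site when you describe the driver's specificity.

To check your own allele, run genomic PCR for its recombined form on choroid plexus from several tamoxifen-treated Cre-positive and Cre-negative littermates. Dissect it before brown fat to avoid carryover. Confirm that you can detect recombined DNA diluted into unrecombined DNA below the fraction of reporter-positive cells. A Cre-dependent product shows deletion, so report it and ask whether your gene acts there. Otherwise, report no detectable deletion and mention the reporter signal. A negative result cannot distinguish reporter background from Cre activity that spares your allele.

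This finding covers one driver line with one reporter, and the mRNA evidence covers one gene in adult males. Consistency between animals, tamoxifen dependence and physiological effects aren't established. No other surveyed tissue outside brown fat shows reporter signal. Bulk target mRNA in white fat shows no detectable loss after 72 hours at 4°C. However, browning switches on Ucp1, so recheck white fat if you use cold, especially during induction.

If you only need to measure transcript loss in brown fat, or show that bulk mRNA is preserved in named organs, qPCR against tamoxifen-treated Cre-negative littermates is enough. If you want to attribute a whole-body phenotype to brown fat, name the choroid plexus as a candidate site and test your allele there. If deletion there could explain the phenotype, try an independent driver or local deletion before crediting brown fat alone.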